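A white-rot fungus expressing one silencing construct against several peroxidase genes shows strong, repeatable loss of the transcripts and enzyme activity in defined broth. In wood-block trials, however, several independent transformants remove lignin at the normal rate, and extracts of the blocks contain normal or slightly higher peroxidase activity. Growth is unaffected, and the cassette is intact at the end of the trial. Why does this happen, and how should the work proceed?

Most likely the knockdown seen in broth does not hold on wood. Silencing of a gene family can depend on growth conditions, even with a constitutive promoter, so some targets may escape or exceed wild-type levels. Strong induction may outrun silencing, or lowering one member may raise another. This happens in some plant-pathogenic fungi but is less certain in wood decay, so check it directly. An intact cassette also does not show that it is expressed. Its promoter may be much less active during slow, nutrient-limited growth, or it could have been epigenetically silenced during a long trial.

Wood may also induce peroxidases that the construct does not target. White-rot fungi often carry a dozen or more lignin, manganese and versatile peroxidase genes, and those expressed in broth can differ greatly from those used on wood. Laccase or Fenton chemistry may contribute to decay, but would not explain normal peroxidase activity.

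One experiment should separate these. Extract RNA from colonised blocks early and once decay is established, using three transformants, wild type and an empty-vector control in biological triplicate, with broth cultures alongside. Thin slices and a CTAB extraction make this easier. Measure the silencing transcript and each target with gene-specific primers outside the trigger region, and survey the whole family, ideally by RNA-seq. Normalise to stable fungal references and compare each gene with wild type from the same condition and time, since averaging targets hides overexpression. Also repeat the enzyme assays with and without peroxide and manganese, since laccase oxidises several common peroxidase substrates.

If the targets remain low while other peroxidases are abundant, redesign against the genes expressed on wood, using secretome proteomics to rank them if available. If the targets recover and the silencing transcript falls, use a promoter verified to be active on wood. Returning reisolates to broth helps here, because restored knockdown indicates a condition effect rather than stable shutdown. If the same targets escape in every line despite good construct expression, redesign the construct or move to CRISPR knockouts where the species permits, remembering that a dikaryon needs both nuclei edited.

Choose new strains by each target's knockdown in blocks like those used for the trial, since even milled-wood medium may mislead, and recheck transcripts and activity during the trial. The present results cannot show that peroxidases are dispensable, because their activity was never reduced in the wood.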